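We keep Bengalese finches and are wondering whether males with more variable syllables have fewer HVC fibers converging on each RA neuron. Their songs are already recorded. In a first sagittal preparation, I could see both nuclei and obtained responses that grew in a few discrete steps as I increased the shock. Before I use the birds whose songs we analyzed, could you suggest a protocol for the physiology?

First establish which orientation keeps the most fibers connected, using other males. Seeing both nuclei tells you little about the route between them, and those few steps may be the remnant of a larger projection. Variation in cutting could then pass for variation between singers.

In zebra finches, resting the hemisphere's medial surface on a 26° block, dorsal side downward, appears to spare more axons. That advantage is unquantified and the angle is species specific, so treat it as your first guess.

1. In each pilot male, slice one side level and the other on the block, both at 300 µm.
2. Stimulate the tract dorsal to RA, holding cells at −70 mV with fast inhibition blocked.
3. Obtain single-fiber amplitudes from successes at 25–75% failures, and maxima that withstand a tripled stimulus without growing.
4. Explore angles on either side, favoring whichever increases maxima without altering single-fiber size.

Prepare every song-recorded male with the winning geometry. Each cell's maximum divided by the age-matched mean single-fiber amplitude gives a minimum fiber count, provided currents sum linearly.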